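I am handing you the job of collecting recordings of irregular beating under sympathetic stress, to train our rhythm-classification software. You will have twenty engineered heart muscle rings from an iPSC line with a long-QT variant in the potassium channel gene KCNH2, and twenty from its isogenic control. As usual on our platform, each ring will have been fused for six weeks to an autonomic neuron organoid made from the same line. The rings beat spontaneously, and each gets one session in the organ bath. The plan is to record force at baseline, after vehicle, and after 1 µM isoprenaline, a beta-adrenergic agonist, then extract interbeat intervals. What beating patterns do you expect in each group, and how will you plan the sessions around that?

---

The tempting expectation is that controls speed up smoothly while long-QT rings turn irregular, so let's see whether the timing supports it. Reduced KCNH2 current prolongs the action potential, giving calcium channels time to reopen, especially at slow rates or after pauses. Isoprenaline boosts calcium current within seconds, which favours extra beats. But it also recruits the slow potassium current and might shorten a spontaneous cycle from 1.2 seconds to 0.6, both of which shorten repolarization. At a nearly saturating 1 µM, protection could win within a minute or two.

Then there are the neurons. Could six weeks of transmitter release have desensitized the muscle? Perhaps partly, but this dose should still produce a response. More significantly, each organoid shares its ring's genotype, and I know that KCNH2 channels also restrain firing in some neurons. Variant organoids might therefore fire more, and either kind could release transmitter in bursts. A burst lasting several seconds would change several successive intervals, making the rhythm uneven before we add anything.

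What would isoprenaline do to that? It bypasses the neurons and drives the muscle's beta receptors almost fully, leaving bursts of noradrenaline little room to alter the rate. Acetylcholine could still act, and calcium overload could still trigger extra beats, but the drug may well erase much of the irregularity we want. A longer baseline might catch some spontaneous bursts, but it would leave the yield to chance, and you need examples recorded under sympathetic stress. If the variant affects the nerves as well as the muscle, the challenge should pass through those nerves. Autonomic neurons carry nicotinic receptors, so nicotine should make them fire and release their transmitters locally. Any acetylcholine released alongside would slow the rings, which atropine can prevent. Nicotinic receptors also desensitize quickly, so the useful period may be brief.

I expect isoprenaline to make both groups faster and generally steadier, supplying few irregular examples. With neuronal stimulation, I expect controls to accelerate fairly smoothly and variant rings to show more uneven intervals or extra beats. That second prediction is less certain, and poorly innervated rings may not respond.

After baseline and vehicle, I'll add 100 nM atropine and then 30 µM nicotine while recording, analysing the first thirty seconds separately. Isoprenaline will come last, after washout, as a comparison. Since each ring gets one session, I'll review the first three of each genotype for a nicotine response before using the rest. Segments will be labelled by the rhythm in the force trace, so that smooth acceleration is not taught to the software as arrhythmia.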